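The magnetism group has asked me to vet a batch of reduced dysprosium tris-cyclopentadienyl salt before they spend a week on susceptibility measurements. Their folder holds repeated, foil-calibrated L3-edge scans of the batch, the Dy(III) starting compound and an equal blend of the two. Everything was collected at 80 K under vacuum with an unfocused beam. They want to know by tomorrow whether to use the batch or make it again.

A quick verdict from peak positions could send good material to waste. Dy(II) in this ligand set is 4f⁹5d¹, and a 5d electron lowers the white line by only about 0.2–1 eV. Even an intact batch will look trivalent on an overlay.

I need the rising edge instead, where the starting compound has a faint shoulder that reduction removes. I will normalize the scans and calculate d²μ/dE² on a common grid, applying throughout the lightest smoothing that makes that shoulder repeat. It should appear as a separate minimum 2–3 eV below the starting compound's white-line maximum.

The blend tells me whether I could see a weaker version. If both references show the dip and the batch lacks it at similar noise, I can report predominantly Dy(II). A shallow dip means some Dy(III), and one that deepens over successive scans points to oxidation during measurement. If even the blend shows nothing, I cannot decide.

They will want a percentage for their magnetic analysis, but that requires a mixture series, because no detection limit is established.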